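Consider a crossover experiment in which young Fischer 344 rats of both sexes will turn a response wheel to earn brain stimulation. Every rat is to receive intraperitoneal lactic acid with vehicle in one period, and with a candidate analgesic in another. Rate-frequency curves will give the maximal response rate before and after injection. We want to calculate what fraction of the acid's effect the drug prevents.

Let B be a rat's maximal rate before injection and P its rate afterward. The fractional drop is D = 1 − P/B. Writing Dv for the mean drop with vehicle and Dd for that with drug, and assuming that saline and drug alone change little, the fraction prevented is

F = (Dv − Dd)/Dv.

First, Dv must be well above zero, or F is mostly noise. Dv depends on sex as well as concentration. In this strain, 1.8% acid lowers maximal self-stimulation rate in females but not males, so a shared 1.8% can leave F meaningless in males.

Second, B must represent a recovered animal. Males show a comparable drop at 5.4%, but limited evidence suggests that this can nearly stop females responding, without full recovery in two weeks. If lingering depression multiplies both B and P by a factor k, then kP/kB = P/B, and D conceals the damage. Only comparison with the original baseline, B0, reveals it.

These two requirements give the procedure. Results differ between labs, so Dv has to be checked in your own animals.

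1. Establish B0, for example from five sessions in which maximal rate and half-maximal frequency stay within 15% of their means.
2. Give a few rats of each sex saline, 0.9% and then 1.8%, at 1 ml/kg on separate days, recording both measures before and after.
3. Increase by small increments only if D remains near zero. Avoid 5.4% in females.
4. Require B to return to the range of B0 before every injection, including between crossover periods.
5. Include ketoprofen, 3 mg/kg subcutaneously 30 minutes before acid, which counters the drop in both sexes.

If one concentration yields a similar, partial, reversible Dv in both sexes, run the crossover with it. Otherwise, one option is to equalize Dv using two concentrations. That need not equalize pain, and it confounds sex with stimulus strength, so calculate and report F separately for each sex.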